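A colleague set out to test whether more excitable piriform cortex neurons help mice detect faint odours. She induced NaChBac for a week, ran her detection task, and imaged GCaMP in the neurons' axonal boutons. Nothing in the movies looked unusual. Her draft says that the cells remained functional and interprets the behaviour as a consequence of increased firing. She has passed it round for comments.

The draft needs a measurement of firing. After days of channel expression, axonal and dendritic calcium can be back at control levels although spikes have all but disappeared. Slow depolarisations probably admit calcium, helped by local compensation. This mismatch is known from NaChBac in fly Kenyon cells, and the channel does excite some other neurons, so piriform cortex needs its own test.

She should make somatic whole-cell recordings in vivo after the same week of induction, taking about ten cells each from expressing mice and identically treated mice without the channel. Holding near −60 mV, she should give one-second current steps, widening the range until controls fire reliably. The decisive plot is spike rate against current. Only fast, narrow events belong in it, with plateaus longer than 100 ms tallied separately. Comparing input resistance will help exclude leaky recordings.

A curve above the controls supports her premise. A curve below them means she must drop the hyperexcitability explanation. Should patching prove impractical, she can reimage at the cell bodies and average ΔF/F across all of them, without selecting responders.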